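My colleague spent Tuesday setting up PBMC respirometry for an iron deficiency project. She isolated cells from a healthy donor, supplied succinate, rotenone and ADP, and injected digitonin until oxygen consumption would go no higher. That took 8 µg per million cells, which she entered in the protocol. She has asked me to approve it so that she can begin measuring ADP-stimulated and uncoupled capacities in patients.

I would not approve it yet. This titration is biphasic in PBMCs, and its maximum overshoots, so healthy mitochondria could appear to have poor uncoupled capacity. She should run the whole protocol on control cells at several smaller doses, one per chamber, with complex I and II substrates. After subtracting residual respiration, she should compare the ADP rate (P) with the carefully titrated FCCP rate (E). Insufficient digitonin holds P beneath E, while excess pulls down E and eventually P too. The right dose leaves them high and about equal.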